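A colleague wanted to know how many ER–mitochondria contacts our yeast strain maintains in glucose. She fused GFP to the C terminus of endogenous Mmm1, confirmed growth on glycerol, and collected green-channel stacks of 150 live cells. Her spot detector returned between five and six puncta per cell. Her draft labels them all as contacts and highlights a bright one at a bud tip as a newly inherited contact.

The bud-tip claim is the most vulnerable part of this draft. With a C-terminal tag, Mmm1 produces stray foci in around a quarter of cells. They lie apart from mitochondria and have no detectable ERMES partners, and brightness is not known to identify them.

Her controls cannot exclude this. Affected strains can grow normally, and one extra spot in every fourth cell would add just 0.25 to the mean, or about 5%. The average can thus be nearly right while the featured spot is wrong.

She should repeat the imaging with Mdm12 or Mdm34 tagged C-terminally at its own locus, together with a mitochondrial matrix marker. Stacks should span the cell in 0.2–0.3 µm steps. She should score association slice by slice, accepting adjacent signals because ERMES sits on the mitochondrial surface.

If she keeps Mmm1-GFP, every spot needs that same check, preferably with a second subunit. Evidence across strains is thin, so she should report her own proportions of excluded spots and affected cells. Meanwhile, the legend should read "Mmm1 foci".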